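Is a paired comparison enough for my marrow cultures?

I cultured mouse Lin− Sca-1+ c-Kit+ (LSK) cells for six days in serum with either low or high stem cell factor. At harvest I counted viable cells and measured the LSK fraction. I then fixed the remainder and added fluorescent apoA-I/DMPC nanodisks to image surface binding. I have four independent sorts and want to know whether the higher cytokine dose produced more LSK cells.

Your disks first touched the cells after counting and fixation, so they cannot have influenced growth. The ordinary paired comparison is right.

Timing matters because living LSK cells kept for days with cargo-free apoA-I/phospholipid disks can yield more total and LSK cells, even without detectable β-catenin stabilization. HDL's reputation for suppressing progenitors in fat-fed mice is a poor guide to such cultures. Had you delivered a factor on disks throughout the week, you would need matched empty-disk wells to avoid crediting it with the carrier's contribution. Your cultures contained no such carrier.

For each well, multiply the viable count by the LSK fraction of viable cells. Average replicate wells within each sort, then divide the high-dose value by the low-dose value. Run a paired test on the log counts across the four sorts, and report the geometric mean ratio with its confidence interval. Show total cells too, and describe any gain as phenotypic LSK expansion, since stem cell function requires transplantation to establish.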